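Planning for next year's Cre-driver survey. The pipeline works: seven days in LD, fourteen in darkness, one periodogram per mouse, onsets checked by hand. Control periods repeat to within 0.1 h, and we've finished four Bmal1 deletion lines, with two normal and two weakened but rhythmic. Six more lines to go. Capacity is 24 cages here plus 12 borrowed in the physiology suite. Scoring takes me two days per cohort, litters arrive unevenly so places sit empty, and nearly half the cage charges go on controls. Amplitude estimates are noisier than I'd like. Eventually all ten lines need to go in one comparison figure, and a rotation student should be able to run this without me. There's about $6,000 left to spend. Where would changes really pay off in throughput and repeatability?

The biggest gains are in scheduling, shared controls and automated scoring. Keep the core recording protocol and sensor type, so your four finished lines stay comparable.

- Start mice weekly as they reach a fixed age window, mixing lines. Six lines at 20 mice each is only five full runs of your own 24 cages, so you can probably drop the borrowed room and its variability.
- Pool Cre-negative floxed littermates across lines where backgrounds match, aiming for a quarter to a third of cages and some in every batch. First check that control amplitude, like period, agrees across past cohorts. Keep a small Cre-only group for drivers showing a phenotype.
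- Script the scoring with fixed bins and a fixed window, such as DD days 3 to 14. Validate against your hand scores, then review only flagged records and a blinded 10%.
- For amplitude, standardize sensor position and cage changes, and try the fraction of spectral power in the circadian band. Give freed places to extra mutants.
- Fourteen days can miss a late loss: with Bmal1 deleted in AVP neurons, wheel rhythms can vanish around days 10 to 20, though weak home-cage rhythms usually persist. This varies between labs, so check your two weakened lines and controls through day 28, scoring days 17 to 28 separately. If they fade, extend any new weakened lines too.

I'd spend roughly $2,500 on scripting, $2,000 on staggered breeders and $500 on light loggers and spares, reserving $1,000 for longer runs. For the figure, reanalyze all ten lines together over the same days, plotting differences from controls with batch and sex in the model. Test the handover by having the student reproduce one finished line from your written instructions alone.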